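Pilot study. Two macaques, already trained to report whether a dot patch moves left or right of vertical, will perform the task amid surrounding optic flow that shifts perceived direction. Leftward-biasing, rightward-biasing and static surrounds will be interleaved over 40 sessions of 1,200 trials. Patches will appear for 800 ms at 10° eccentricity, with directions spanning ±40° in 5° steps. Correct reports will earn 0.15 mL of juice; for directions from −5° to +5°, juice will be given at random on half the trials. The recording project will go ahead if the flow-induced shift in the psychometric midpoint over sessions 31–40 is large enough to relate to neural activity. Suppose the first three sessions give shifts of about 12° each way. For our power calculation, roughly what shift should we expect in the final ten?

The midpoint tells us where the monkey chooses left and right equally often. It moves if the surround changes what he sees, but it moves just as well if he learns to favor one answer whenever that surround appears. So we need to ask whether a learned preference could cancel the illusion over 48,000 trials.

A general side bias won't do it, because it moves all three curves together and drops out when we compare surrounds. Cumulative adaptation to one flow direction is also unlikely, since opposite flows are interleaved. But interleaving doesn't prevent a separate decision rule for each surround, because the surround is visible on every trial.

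Would such a rule earn him more juice? From −5° to +5° his answer makes no difference, so those trials neither teach a correction nor oppose one. Everywhere else, I take it, he is paid for the direction on the screen. With a 12° shift, a patch moving 10° right in the leftward-biasing surround looks about 2° left, and faithful reporting fails more than half the time. A patch moving 10° left looks 22° left and is rarely missed. His errors therefore fall mostly on one side, and favoring the other answer in that surround pays.

Even a shift lying inside the random zone would not be safe, because noisy judgments would still produce lopsided errors outside it. The incentive weakens as he compensates, but 5° is no floor, and he has 36,000 trials in which to learn before session 31. The measured shift can thus shrink while the illusion stays intact.

We should expect substantially less than 12°, plausibly half or less. The reward rule gives us the direction of change, but its size depends on each animal's learning rate, which we don't know. As a planning judgment, let's calculate power for about 4° each way and check whether the project remains viable at 2°.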